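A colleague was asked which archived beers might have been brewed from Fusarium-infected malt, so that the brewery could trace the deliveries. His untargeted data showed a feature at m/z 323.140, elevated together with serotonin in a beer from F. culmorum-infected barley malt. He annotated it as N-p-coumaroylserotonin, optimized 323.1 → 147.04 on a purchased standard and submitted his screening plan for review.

This plan could clear affected deliveries, because the transition has only been shown to detect the purchased compound. In such beer, the feature can give cinnamoyl at m/z 131.05 in place of coumaroyl at 147.04. The missing oxygen sits on the amine half, leaving the total formula unchanged. Neither the serotonin increase nor a broadly similar spectrum rules this out.

Before screening, reopen the beer's own spectrum and subtract its acyl ion from the precursor. An ion at 131.049 with a loss of 192.090 calls for 323.1 → 131.05. Optimize collision energy on the affected beer's extract, test 103.05 and 77.04 as qualifiers, and retain the 147.04 channel during development. Then add the standard to that extract. If it forms a separate peak with a different acyl ion, withdraw the annotation.

Confirm that the new transitions coelute with the original feature and exceed the response in uninfected beer. Report relative responses for a putative oxygenated cinnamoyl-serotonin derivative. Evidence for this marker is narrow, so check beers of known malt history before judging any supplier.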